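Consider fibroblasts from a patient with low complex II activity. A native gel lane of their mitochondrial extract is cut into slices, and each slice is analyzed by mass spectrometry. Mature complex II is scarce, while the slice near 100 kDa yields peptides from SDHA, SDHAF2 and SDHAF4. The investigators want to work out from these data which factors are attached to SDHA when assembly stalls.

SDHAF4 is only about 10 kDa and is intrinsically disordered, which changes what its presence means. A slice collects everything that travels the same distance, bound or unbound. That distance depends on shape and charge as well as mass. Adding masses assumes both a single particle and marker-like behavior, and a disordered protein can break both assumptions. The procedure follows from this.

1. Because unrelated particles can share a slice, enumerate every free subunit, self-oligomer and complex.
2. Because a protein may arrive unaccompanied, run each purified component over a range of concentrations, with and without SDS. A ladder confined to the native gel points to self-oligomers.
3. Because disorder has no general correction factor, mobility must be measured. This is the decisive step. Rebuild the complexes, establish their composition, keep them chilled to preserve transient ones, and run them alongside the extract. Detergent and lipid also affect membrane proteins, so any such standard needs matched conditions or spiking into the extract.
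4. Because the true complex may lie elsewhere, blot the entire lane for each protein, compare ladders, and discount candidates whose properly matched standards fall outside the slice.
5. Because a complex requires its partners, compare knockout and rescued cells. A signal that survives the loss of a partner probably has another source. Quantify expression, since oversupply can favor oligomers.
6. Because position cannot demonstrate contact, check that co-immunoprecipitation tracks the band across those cells.

Suppose both SDHAF4-containing complexes run near 150 kDa, while SDHA, SDHA–SDHAF2 and an SDHAF4 rung run near 100 kDa. The slice then most likely holds SDHA–SDHAF2, possibly free SDHA, and separate SDHAF4 oligomers. Join proteins in the model only where binding agrees, allowing that other partners may be present.

Label the oligomers as inferred, since they are known from purified protein and overexpression. The positions also differ among laboratories, so test that premise before adopting the conclusion.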